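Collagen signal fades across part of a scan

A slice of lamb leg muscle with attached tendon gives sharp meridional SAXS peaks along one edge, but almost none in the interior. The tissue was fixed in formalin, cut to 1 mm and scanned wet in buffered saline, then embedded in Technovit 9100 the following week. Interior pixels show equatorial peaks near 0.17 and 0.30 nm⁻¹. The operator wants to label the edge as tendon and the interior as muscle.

Check the state of the sample at the time of measurement. Missing collagen peaks can mislead when tissue is scanned after Technovit 9100 embedding, which can erase them even in tendon while moving muscle peaks to about 1.4 times native q. This slice was scanned before it entered the resin. Formalin and saline leave both sets of peaks near their native positions, as seen here, so the proposed labels are sound.

Segment in the normal way. Subtract the background and fit the fifth and sixth collagen orders in meridional sectors, near 0.48 and 0.58 nm⁻¹. Avoid the third, which can overlap the muscle signal. Fit the equatorial pair with two Gaussians plus background at the observed positions, checking for a ratio near √3 and scattering perpendicular to the fibres.

Assign pixels with strong collagen orders to tendon, those with the equatorial pair to muscle, and those with both to a mixed class. Apply no resin shrinkage factor. The faint collagen signal in the interior reflects the much lower collagen content of muscle.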